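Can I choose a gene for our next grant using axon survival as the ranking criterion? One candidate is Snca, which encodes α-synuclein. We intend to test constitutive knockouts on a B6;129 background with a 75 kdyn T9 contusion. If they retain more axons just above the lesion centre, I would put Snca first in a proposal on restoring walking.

That strain and impact force give a mismatch: more axons survive, but walking is about two Basso Mouse Scale points worse than in controls. Your ranking would reward a poorer walker. Alongside histology, score knockouts and wild-type littermates blind and drug-free on days 7 and 14. If knockouts lag, inject both groups with the dopamine agonist SKF-81297 (1 mg/kg intraperitoneally) and rescore after 15 minutes. It briefly improves knockout stepping, revealing spare capacity without establishing a dopamine deficit. Rank Snca on unaided walking and tissue survival together.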